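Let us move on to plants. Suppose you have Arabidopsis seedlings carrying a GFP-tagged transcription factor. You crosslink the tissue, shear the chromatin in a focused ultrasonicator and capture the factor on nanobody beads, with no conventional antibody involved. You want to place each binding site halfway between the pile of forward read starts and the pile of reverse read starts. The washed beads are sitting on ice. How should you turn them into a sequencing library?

The usual shortcut is on-bead Tn5 tagmentation, which seems to cut closer to the protein but actually blurs your two piles. It puts both strands' 5′ ends on both sides of the site and can favor longer fragments. A nanobody changes none of that. Sonicated fragments span the crosslink, so their original ends fall forward-left and reverse-right. Keep those ends. Shear short, elute, reverse the crosslinks, purify, end-repair, A-tail and ligate your adapters. Plot the strands around isolated motifs to confirm that they separate, then take (forward mode + reverse mode)/2.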